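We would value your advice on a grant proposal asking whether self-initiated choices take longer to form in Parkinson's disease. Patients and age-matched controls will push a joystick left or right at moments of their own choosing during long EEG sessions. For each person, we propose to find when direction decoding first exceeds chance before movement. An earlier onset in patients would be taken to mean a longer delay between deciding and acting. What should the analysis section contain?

It should first establish that the EEG predicts direction at all. Movement alignment conditions on a future event. In a drift-free random walk with two symmetric outcomes and a rarely opening independent gate, the next choice is unpredictable, yet aligned accuracy rises beforehand. Slower relaxation, meaning slower forgetting of the current state, lengthens that rise. We don't yet know how much this shapes human recordings, but your groups could differ in onset without differing in decision time.

1. Run the decisive check in every participant. Take windows at regular times throughout the continuous EEG, compute features from past samples only, and label each with the next push. Train on some blocks and test on others.

2. Score those windows without selecting or grouping them by time to movement, which would rebuild the alignment. Compare the result with a no-signal baseline and the aligned curve. This approach has not been validated for sensitivity in real recordings, so a negative result doesn't show that prediction is absent.

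3. Fit each person's signal dynamics, simulate them with an independent gate triggering the actions, and align the simulated trials like the real ones. This shows what rise such a null can generate. Permuted labels can't show it, because they destroy the separation that alignment creates as well. A match leaves prediction possible, since the fitted model could also reproduce a predictive rise.

4. Compare relaxation times between groups. Cluster activity into states, sampled faster than they relax, and estimate the transition matrix. With sampling interval Δt and second-largest eigenvalue magnitude |λ₂|, the relaxation time is −Δt / ln|λ₂|. Slower relaxation in patients would offer a competing explanation for an earlier onset.

5. Commit to the interpretation in the proposal. Claim predictive activity wherever forward decoding beats baseline. If only aligned decoding works, report the groups' classification curves alongside their relaxation times, and do not conclude that patients decide earlier or wait longer to act.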